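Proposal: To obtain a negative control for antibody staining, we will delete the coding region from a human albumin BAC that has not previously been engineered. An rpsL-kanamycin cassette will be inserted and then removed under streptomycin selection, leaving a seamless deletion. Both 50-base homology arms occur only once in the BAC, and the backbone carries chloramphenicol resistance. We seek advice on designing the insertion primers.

Review: Mistargeting to repeats is the usual fear with human DNA, but the unique arms answer it.

What remains open is the direction of a piece that won't appear in the product. A temporary piece still belongs to a molecule that bacteria must copy, and its direction can decide whether that molecule is recoverable. Here the deletion depends entirely on a stable cassette-bearing BAC, so an arbitrary choice could stall the project and be blamed on poor recombination.

At human transthyretin, the cassette yields stable intermediates when opposed to the gene and not when aligned with it, for unknown reasons. One locus can't establish a rule for albumin, so the authors should budget for both orientations side by side. They should screen both junctions, check positives by digestion and pulsed-field electrophoresis, and retransform. The deletion should be made from whichever version retains its digest and streptomycin sensitivity after regrowth.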